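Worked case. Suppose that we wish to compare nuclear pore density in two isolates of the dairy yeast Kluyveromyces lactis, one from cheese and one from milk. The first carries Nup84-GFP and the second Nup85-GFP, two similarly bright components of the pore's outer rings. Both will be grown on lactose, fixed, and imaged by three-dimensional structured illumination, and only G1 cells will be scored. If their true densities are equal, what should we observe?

Pore number changes through the cell cycle, but scoring only G1 cells deals with that familiar worry.

Less conspicuously, each population is made visible by a different molecule. An instrument counts signals, and two ways of marking one structure need not yield the same number of them. Any such discrepancy between Nup84 and Nup85 would be assigned to the isolates, and we might go looking for an adaptation to cheese that does not exist. Either isolate could come out ahead.

We therefore cannot promise equal readings. In fission yeast, counts vary reproducibly with the nucleoporin tagged, and similarity in brightness or subcomplex is no assurance of agreement. The effect is unexplained and the evidence comes from one species, so in K. lactis it is a possibility to test. Put each tag separately into the milk isolate and measure both baselines side by side over independent cultures, which should reveal any offset. Then compare the isolates using Nup85-GFP in both, with unchanged detection settings, and express every density relative to the milk isolate's mean in the same experiment.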